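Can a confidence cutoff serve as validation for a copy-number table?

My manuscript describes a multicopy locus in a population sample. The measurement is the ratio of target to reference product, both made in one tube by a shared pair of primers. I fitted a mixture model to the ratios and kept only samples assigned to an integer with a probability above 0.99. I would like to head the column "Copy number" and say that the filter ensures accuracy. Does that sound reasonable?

Best answer: That table could present people with five copies as certain fours. When a primer-site variant prevents one copy from amplifying, the remaining four give a perfectly ordinary four-copy ratio. Your model will assign it a high probability, so no cutoff can remove the error.

Validation requires other sites in the repeat. Run multiplex ligation-dependent probe amplification on your samples, including those that passed, and examine the signed differences. Agreement largely settles the matter, whereas a group reading exactly one lower in your assay suggests dropout. Its frequency depends on the primers and population, so you cannot borrow a rate from elsewhere.

If you cannot do that before submission, keep the observed integers and change the heading to "Copies detected by a single-locus paralog ratio test." Add a note that the calls are unconfirmed and that primer-site variants can cause undercounting, usually by one. Also look at the samples you discarded. Rejections can concentrate among high counts, so your filter may have pushed the distribution lower still.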